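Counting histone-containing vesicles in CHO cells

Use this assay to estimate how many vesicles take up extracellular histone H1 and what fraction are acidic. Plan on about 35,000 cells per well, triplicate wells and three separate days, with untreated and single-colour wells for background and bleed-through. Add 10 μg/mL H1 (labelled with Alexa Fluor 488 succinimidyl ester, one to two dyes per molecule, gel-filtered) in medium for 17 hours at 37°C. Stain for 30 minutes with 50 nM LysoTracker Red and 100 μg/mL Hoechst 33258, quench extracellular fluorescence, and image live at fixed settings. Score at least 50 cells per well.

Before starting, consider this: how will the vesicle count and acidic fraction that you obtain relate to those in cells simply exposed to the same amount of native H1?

Let's start with the label, and ask whether it could generate vesicles itself. H1 has roughly 60 lysines, so one or two dyes remove only a small share of the positive charge that drives uptake. We are adding about 1 μM at most of a hydrophilic dye, with free dye filtered out, which is very unlikely to induce endocytosis. Alexa 488 also stays bright in acid, so we won't selectively lose lysosomes.

Next we have the stains, both weak bases that could raise vesicle pH. LysoTracker at 50 nM for 30 minutes is mild. Hoechst is high, at roughly 0.2 mM, but 33258 crosses membranes poorly and arrives after loading is essentially complete. We would expect a small effect, and the LysoTracker-only wells will reveal any dimming. The quencher acts outside the cells, provided we image promptly.

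Finally, 17 hours allows proteolysis, so some green spots will hold labelled fragments. They are still compartments that received H1, which is what we are counting.

We should therefore get a vesicle count and acidic fraction close to those for native H1, within optical resolution, with most vesicles probably acidic by this time. We can run the assay as written.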